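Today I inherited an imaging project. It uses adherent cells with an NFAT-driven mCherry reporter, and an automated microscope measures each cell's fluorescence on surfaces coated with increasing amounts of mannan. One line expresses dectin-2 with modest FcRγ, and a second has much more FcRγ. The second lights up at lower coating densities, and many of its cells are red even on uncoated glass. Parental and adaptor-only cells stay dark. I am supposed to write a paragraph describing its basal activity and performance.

I nearly wrote "constitutive signaling," but cells on bare glass are still surrounded by glycans. Extra FcRγ could reveal weak dectin-2 binding to them, whichever instrument I use. Evidence beyond flow-based reporters is lacking here, so I need to test that.

I will keep cells in 25 mM mannose, 25 mM galactose or normal medium for two days, then image after a 16-hour mock stimulation in the same media. A brief treatment would leave old mCherry behind. Dimming only with mannose, while an unrelated NFAT stimulus still works, would support self-recognition. It would not locate the glycans on the same cell, its neighbors or serum proteins, or prove the remainder spontaneous.

I also cannot equate sensitivity with performance, since greater scatter may blur neighboring doses. For each line, I want about 100,000 cells over ten coating densities. I will bin intensities and maximize H(dose) + H(signal) − H(dose, signal) over dose probabilities, where H = −Σp log₂p. Regressing subsample estimates on 1/N, for N cells, gives a corrected capacity at the intercept. Shuffled labels should give almost zero bits. The redder line may well transmit less.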